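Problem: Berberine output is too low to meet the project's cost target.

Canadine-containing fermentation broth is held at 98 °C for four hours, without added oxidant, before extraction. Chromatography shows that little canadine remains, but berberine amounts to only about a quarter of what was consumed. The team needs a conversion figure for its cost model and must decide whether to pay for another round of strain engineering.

Likely cause: Heating ended too soon. The conversion removes four electrons, and the canadine signal is lost at the first chemical step. Much of the missing material may still become berberine, so extending the hold to 36 hours can raise product about fourfold. Postpone the spending decision until you have done the following.

1. Assay unheated broth for canadine (S0) and berberine (P0).

2. Extend the berberine calibration to at least 0.99 × S0 + P0, using mg/L, so that it covers complete conversion.

3. Hold replicate capped aliquots at 98 °C with matching air headspace. Measure canadine (S) and berberine (P) at 0, 4, 12, 24, 36 and 48 hours.

4. Switch to molar units. Calculate consumption as 1 − S/S0, net yield as (P − P0)/S0 and unaccounted material as S0 − S − (P − P0). Carry that last quantity as potential product for now.

5. Continue until berberine stops increasing beyond replicate error between samples many hours apart. This step matters most. An extra hour or two can conceal a slow climb, and 36 hours is only a planning figure.

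6. Check whether late berberine gains exceed canadine losses over the same interval. If so, a reservoir of intermediates is indicated. You can also look for dihydro species at m/z 338. These checks are useful because the intermediate explanation is inferred.

7. Enter the plateau net yield and the heating time it requires in the cost model. Book the remaining deficit as loss only after berberine has leveled off or begun to fall.

Longer heating does not guarantee a high yield. Depending on the lab and broth, expect roughly a third to 80%, for reasons that remain untested. Repeat the measurements if the vessel, aeration, medium or temperature changes. These expectations do not cover enzymatic oxidation, added oxidants or heat-sensitive products.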